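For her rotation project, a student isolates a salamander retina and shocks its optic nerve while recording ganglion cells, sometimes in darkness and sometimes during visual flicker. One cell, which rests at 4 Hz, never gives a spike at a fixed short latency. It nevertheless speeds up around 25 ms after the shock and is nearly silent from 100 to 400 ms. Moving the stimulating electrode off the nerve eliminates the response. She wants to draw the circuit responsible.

**1. Can she draw an excitatory gap junction onto this cell?**

No. Her observations show that the response requires nerve stimulation, but that stimulation might alter a cell's excitability without evoking an antidromic spike. Until she has pharmacology, she should leave the mechanism open and treat the speeding and the silence as two problems.

**2. How should she test them?**

She should choose cells above 1 Hz and deliver 100–200 shocks in darkness at intervals of 1–1.5 seconds. She then bins spikes at edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms and compares each rate with the 320 ms before the shock, bootstrapping trials with Bonferroni correction. First-bin spikes count as antidromic only after raw traces confirm a latency near 5 ms.

The decisive step is to repeat this on the same cells with gap junctions blocked by 100 µM meclofenamic acid. Typically the silence goes, showing that the drug acted, while the speeding stays.

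Separately, she should block inhibition with 100 µM picrotoxin and 1 µM strychnine. Losing the silence under both treatments points to coupled inhibitory amacrine cells.

Next, she can raise potassium to 13 mM, replacing sodium, and see whether more cells are excited while the antidromic fraction holds steady. This is merely suggestive, because potassium also changes the network and which cells qualify.

For the flicker data, she should fit spike probability against the filtered stimulus with a sigmoid at each delay, leaving both bounds free. A raised floor during excitation indicates nonspecific firing, and a lowered ceiling during suppression indicates reduced gain.

**3. What can she conclude if only the speeding survives blockade?**

Suppression is her better evidence of circuit feedback. Coupling alone probably cannot explain the excitation, which may partly reflect a brief intrinsic change. That inference is indirect and rests on limited evidence, so she should examine cells lacking antidromic spikes as their own group. Incomplete blockade, excitatory synapses and efferent fibers remain possible. None of this disputes coupling's role in natural correlated firing.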